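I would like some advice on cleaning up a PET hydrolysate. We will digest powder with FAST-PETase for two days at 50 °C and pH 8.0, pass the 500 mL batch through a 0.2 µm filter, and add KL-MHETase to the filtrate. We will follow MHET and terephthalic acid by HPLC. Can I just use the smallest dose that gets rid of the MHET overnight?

Yes, you can. Dosing by MHET clearance can mislead while solid PET is being digested, because free KL-MHETase lowers early conversion of dilute powder even as purity rises. Labs report differing results there, so a combined digest would need checking against FAST-PETase alone. Your filter removes the plastic first, leaving no depolymerization to slow.

Put a twofold dilution series of KL-MHETase into portions of filtrate, incubate overnight, and measure the remaining MHET. Take the lowest concentration that clears it and treat the whole batch at that concentration.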